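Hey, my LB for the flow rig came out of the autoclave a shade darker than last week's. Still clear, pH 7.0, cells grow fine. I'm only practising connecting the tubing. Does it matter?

No, it doesn't matter, so go ahead and use it. LB often darkens a little when it spends longer hot, for example in a fuller load or with a slower cool-down, and powder batches vary too. Yours is clear, at the right pH and supports growth, which is more than tubing practice needs.

You could even use water for the first few attempts, since spills are less sticky and nothing much grows in the lines. A little food colouring makes leaks easier to spot. When you move on to the LB, this is a useful order to rehearse:

1. Let the bottle reach the temperature of the rig, because cold medium releases bubbles as it warms.
2. Lay out and label the lines, and check that the medium and waste bottles are both vented.
3. Prime the tubing and any bubble trap before attaching the channel, tapping the connectors to dislodge trapped air.
4. Stop the pump and join the fittings with a bead of liquid on each side, so you don't push a bubble in. Finger-tight is enough for Luer fittings.
5. Open all the clamps, run at your intended flow rate for ten minutes, and touch a dry tissue to each joint to find slow leaks.
6. Try a bottle change with the pump stopped and the line clamped, since that's an easy moment to let air in.

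To test your aseptic technique too, assemble a sterile rig and run uninoculated LB through it for a day or two, watching for cloudiness. Otherwise, flush the lines with water as soon as you finish so they don't foul.

For real experiments, use the same autoclave cycle and bottle volume each time, typically 15 to 20 minutes at 121°C, and take the bottles out once it's safe to do so. That will keep your batches comparable.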